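At about four weeks old, zebrafish grow jaw spikes whose dead tips absorb the bone dye calcein. A stain free of this problem in larvae now reports skin as well as skeleton, overstating mineralization.

The dye QUMA-1 likewise changes meaning with its setting. It selects four-stranded RNA in human cells but draws much of its signal from DNA in fixed malaria parasites. Neither dye's selectivity can be assumed outside its original use.

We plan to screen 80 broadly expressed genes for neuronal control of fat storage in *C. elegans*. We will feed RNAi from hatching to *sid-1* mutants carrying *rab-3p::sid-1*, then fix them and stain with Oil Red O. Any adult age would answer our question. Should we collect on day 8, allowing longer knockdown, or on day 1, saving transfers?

The promoter serves as our dye, and waiting takes it outside its familiar setting. Like the new jaw spikes, a newly responsive tissue would add effects under the wrong name. Genes acting locally in fat-storing cells could then be listed as neuronal regulators. Extra knockdown cannot be subtracted from the finished images, so it is best avoided through timing.

Choose day 1. Transgenes driven by *rab-3* can express in the intestine from about adult day 5, and *rab-3p::sid-1* can permit RNAi there.

1. Test the strain with intestinal *elt-2* RNAi, beside RNAi-competent and unrescued worms.
2. If the gut is unresponsive, screen on day 1.
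3. Before following hits into aging or lifespan assays, measure gut reporter silencing on days 5 and 10, since developmental tests can miss late leakage.
4. Without that verification, attribute late effects to neurons, intestine or both.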